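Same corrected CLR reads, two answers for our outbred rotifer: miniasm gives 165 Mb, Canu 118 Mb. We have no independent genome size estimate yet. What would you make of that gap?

First check what corrected the reads. If it wasn't Canu, I'd suspect Canu has lost sequence. CONSENT reads can assemble well in miniasm yet leave Canu's assembly short and fragmented, perhaps because residual errors fail its stricter filters. That's less certain for other correctors, so rerun Canu from raw reads and compare.

Miniasm may also be keeping divergent haplotypes as separate contigs, as often happens in outbred animals. Canu could be collapsing repeats, and even 118 Mb may include duplicates.

Polish both, since miniasm has no consensus step, then compare BUSCO scores and mapped read depth. More duplicated genes and half-depth sequence in miniasm would indicate haplotigs, and purge_dups should bring the sizes closer. Double-depth regions in Canu suggest collapse, while genes found only in miniasm suggest real loss, so check Canu's unassembled file.

I'd work with purged Canu from raw reads unless it proves less complete. Illumina k-mers at about 50x or flow cytometry would give you an independent size. If this is a bdelloid, purge cautiously, because ancient tetraploidy makes some duplication real.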